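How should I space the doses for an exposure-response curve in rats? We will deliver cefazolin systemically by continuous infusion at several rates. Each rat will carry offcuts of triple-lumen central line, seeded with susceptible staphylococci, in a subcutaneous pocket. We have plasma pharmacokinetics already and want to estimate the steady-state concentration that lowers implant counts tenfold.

Before choosing doses, change the offcuts, or your curve may mostly describe drug entry into plastic tubes. Those channels have no circulation and get blocked by ingrowing tissue and leukocytes. Even with steady plasma levels, bacteria inside can stay protected, flattening the curve and making cefazolin seem weak.

Open each offcut along its length before seeding, making sure that all three channels are exposed. Then seat it with the grooves downward, touching the floor of the pocket. Keep that preparation identical at every infusion rate, including zero.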